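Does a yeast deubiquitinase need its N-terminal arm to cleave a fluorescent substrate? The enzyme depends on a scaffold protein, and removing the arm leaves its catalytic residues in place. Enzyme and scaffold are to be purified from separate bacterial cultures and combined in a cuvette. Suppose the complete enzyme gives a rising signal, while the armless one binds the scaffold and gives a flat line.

The first instinct is to divide one slope by the other and credit the difference to the arm. Consider what each slope contains at saturating substrate:

rate = complex concentration × working fraction × turnover per working complex + background.

A flat line can mean that either the working fraction or the turnover is near zero. Binding speaks only to complex concentration. The complete enzyme says nothing about the armless working fraction, since deletion can change how a protein folds or survives alone.

Preparation really can decide the outcome. Made in E. coli, the ExoS catalytic domain lacking its tail binds 14-3-3β, is inactive after mixing and is active after co-expression. That is one truncation, and it cannot predict the yeast result.

It follows that you must hold the construct fixed and vary the route. Co-express and co-purify armless enzyme with scaffold, then assay it against the mixed pair, matching strain, induction, enzyme concentration and scaffold excess. Measure background with a co-expressed catalytically dead mutant. If co-expression alone lifts the rate above background, reject the claim that cleavage requires the arm.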